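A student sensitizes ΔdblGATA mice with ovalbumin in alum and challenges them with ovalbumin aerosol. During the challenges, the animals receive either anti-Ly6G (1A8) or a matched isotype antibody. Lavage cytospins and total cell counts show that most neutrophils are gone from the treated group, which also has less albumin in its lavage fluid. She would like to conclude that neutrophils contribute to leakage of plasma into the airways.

Question 1. Eosinophils in type 2-inflamed mouse lungs can carry Ly6G. When does this complicate a 1A8 experiment?

Answer. It matters when eosinophils are plentiful and decline along with neutrophils, since either loss could then account for the outcome. An ovalbumin and alum protocol would ordinarily call for absolute eosinophil counts, followed by an eosinophil-directed comparison such as anti-CCR3 if those counts dropped.

Question 2. Could eosinophil loss account for the lower albumin here?

Answer. It could not. The ΔdblGATA mutation blocks eosinophil development, and both groups carry it. The antibody had essentially no eosinophils to remove, so an anti-CCR3 group would use animals without settling anything.

Question 3. How should she finish the analysis?

Answer. She should proceed in the ordinary way. She multiplies each mouse's total cell count by its cytospin neutrophil fraction and reports depletion as 100 × (1 − treated mean / isotype mean). Morphology is suitable because injected antibody masks Ly6G staining. She then compares albumin between groups and reports that the reduction supports a neutrophil contribution to leakage in this strain.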